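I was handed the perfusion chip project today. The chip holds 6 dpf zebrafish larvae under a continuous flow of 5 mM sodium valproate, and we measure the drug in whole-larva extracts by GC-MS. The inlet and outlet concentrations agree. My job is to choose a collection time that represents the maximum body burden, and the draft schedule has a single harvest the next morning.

That schedule assumes that a steady supply makes the fish fill up and stay full. But the pump only controls the water. These larvae have functioning livers and kidneys, and their uptake and elimination can shift overnight.

I should budget for about 1 : 3 : 1 at 5 min, 1 h and 18 h, with a little over 100 µM at an hour and only around 1% of the feed by morning. One late harvest could understate the maximum about threefold. Not every lab sees this pattern, and flow might alter it, so I need my own curve.

I'll harvest at those three times plus 30 min, 3 h and 8 h, using six or more larvae per pool on three days. Each pool gets 15 seconds in 1% BSA, as does a briefly dipped carryover control. My matrix standards must cover tissue levels of 5–500 µM, adjusted for extraction dilution.

I'll choose the harvest from the observed peak. If there is a fall, I'll examine effluent concentration, pH, larval condition and metabolites before naming a cause.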